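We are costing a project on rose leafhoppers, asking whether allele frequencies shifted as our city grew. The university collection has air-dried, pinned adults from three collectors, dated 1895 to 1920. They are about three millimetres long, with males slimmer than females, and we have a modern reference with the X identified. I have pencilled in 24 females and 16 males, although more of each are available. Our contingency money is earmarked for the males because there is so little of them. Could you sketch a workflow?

The main change I would make is to move that contingency to the females. Among very small dried insects, the larger bodies seem to give the poorer libraries, possibly because they take longer to dry and so spoil further. Scarcity of tissue is the lesser worry, since a 1 mg male can provide a good genome over a century later.

1. Swap females for males wherever your question allows. Keep some females if X-linked loci matter, because males give a single copy at half the depth.

2. Size the reserve as females × (1/3 to 1/2) + males × 1/10. Your present list gives roughly 10 to 14 weak libraries, of which 8 to 12 are female. Taking 12 females and 28 males lowers the total to about 7 to 9.

3. Leave the insects intact, and incubate them unshaken in lysis buffer with proteinase K at 56°C for two hours. Order paired 50 bp reads, as the inserts should be only about that long.

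4. Begin with a small run. Use duplication, mapped fraction and insert length to reassign reads, treating short inserts chiefly as a warning about breadth.

5. Once sequencing is complete, mark genomes short of 10× depth or 80% breadth, and add reads to those with unsequenced molecules left. Most that stay weak can be retained by calling the commonest base per site and counting one allele.

6. Verify sex from X to autosomal depth, expecting about 1 for females and 0.5 for males.

7. Compare the A/T share of variants private to one genome with that in modern leafhoppers. An excess points to deamination, so omit those singletons wherever rare alleles affect the answer.

I trust the direction more than these rates, which are borrowed from Drosophila, and not every lab finds the pattern. Check it by comparing male and female autosomal quality within each collector's series, so that age and handling cannot pose as sex. Do not assume it applies to any series that was dried rapidly or first kept in ethanol.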